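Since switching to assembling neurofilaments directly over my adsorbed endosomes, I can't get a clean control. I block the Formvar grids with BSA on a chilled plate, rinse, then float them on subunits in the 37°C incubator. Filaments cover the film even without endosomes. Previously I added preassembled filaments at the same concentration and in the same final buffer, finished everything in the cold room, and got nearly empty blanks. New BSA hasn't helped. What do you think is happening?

I'd suspect the cold block first. Formvar blocked only in the cold can be sticky for microtubules at 37°C, possibly because warming exposes unblocked sites. Neurofilaments may behave similarly, but that needs checking. You also switched to subunits, which can reach gaps in the BSA that whole filaments can't, stick to the Formvar, and seed assembly there. Fresh BSA wouldn't fix either problem. A third possibility is that the floating grid picks up filaments collecting at the drop's surface, especially if it evaporates.

I'd separate these in one session without endosomes, alongside your current blank:

1. After your cold block, block again at 37°C with 10% goat serum for 15 minutes or 1% BSA for 30 to 60 minutes, then rinse warm and assemble as usual. Warming in plain buffer wouldn't cover exposed sites. If that clears it, adopt the warm block, with protease inhibitor cocktail at 1:100, provided your endosomes tolerate it.

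2. Float a cold-blocked grid on preassembled filaments at 37°C. If it stays clean, the background depends on assembly at the grid. If it's covered, the warm incubation is enough to cause it.

3. Block with 1 mg/ml casein and keep about 0.1 mg/ml in the assembly mix, so that exposed sites get covered again. Stain a little of the drop on a fresh grid to confirm that filaments still form.

4. Assemble with the grid submerged in a closed tube, film vertical, and exchange the liquid for buffer before lifting it out. Improvement here points to the drop's surface or evaporation. Keep all the floating grids in a sealed, prewarmed humid dish.

If the background persists, extend the warm block, halve the subunit concentration and sample at 2, 5 and 15 minutes, since endosomes may recruit filaments before the film fills. Compare filament density on endosomes with equal areas of nearby film. Contacts on your current grids may just reflect adhesion to the film, so repeat those experiments once the blanks are nearly bare.

Failing that, assemble with the endosomes in suspension, float them up through sucrose to leave free filaments behind, then fix and adsorb them. Carry a blank through the same gradient. That still tests attachment during assembly, without exposing Formvar to subunits.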